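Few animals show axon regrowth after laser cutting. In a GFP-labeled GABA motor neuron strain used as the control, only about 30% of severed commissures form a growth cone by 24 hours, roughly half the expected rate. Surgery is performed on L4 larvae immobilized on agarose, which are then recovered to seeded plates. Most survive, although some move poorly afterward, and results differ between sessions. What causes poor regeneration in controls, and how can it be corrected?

The likeliest cause is collateral damage during surgery, from excess laser energy or harsh mounting, given the poor movement and variation between sessions.

Check laser focus and alignment each session, and use the lowest power that reliably cuts. Aim for a small gap without a large bubble or scar, cutting one to three posterior commissures at the lateral midline, away from the nerve cords. Recheck after a few minutes to distinguish cutting from bleaching.

Next, consider immobilization. Azide, drying and coverslip pressure all stress animals. Use fresh pads, keep mounting under ten minutes, and recover in a drop of M9. Try 0.1 µm polystyrene beads on 5 to 10% agarose, or minimal levamisole if they still move.

Stage and scoring also matter. Regeneration declines with age, so use well-fed mid-L4s and recover at 20°C. Count axons that have already extended or reached the dorsal cord, because they may no longer show a growth cone.

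To separate these causes, compare usual and reduced power with both mounting methods in one session, aiming for about 30 axons each, and include mounted, uncut animals. Poor movement in uncut animals implicates mounting, while improvement at lower power implicates the laser. If neither helps, thaw fresh stock and compare it with an established control carrying oxIs12, since marker and background affect regrowth.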